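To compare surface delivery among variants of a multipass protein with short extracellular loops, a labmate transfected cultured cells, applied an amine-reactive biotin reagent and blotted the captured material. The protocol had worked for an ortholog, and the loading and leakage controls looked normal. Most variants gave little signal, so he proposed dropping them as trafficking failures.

Dropping them is premature. A protein with no reachable lysines can sit at the surface and barely label. Neither his controls nor the ortholog tests for that.

He should first examine a model of his exact construct, ignoring lysines that are buried, salt-bridged or near the bilayer. The blot is usable if exposed lysines remain, the variants do not disturb them, and a version known to reach the surface labels far better than an ER-retained version.

Failing that, he should image fluorescent fusions alongside a plasma membrane marker by confocal microscopy, including both control versions, with blind cell selection and fixed settings. Each cell's score is the fraction of above-threshold marker intensity lying in pixels where the protein also exceeds threshold, known as a thresholded Manders coefficient. He should compare means across independent transfections and trust only large gaps.

Overlap does not prove insertion, and the leaders need confirming in plasma membrane fractions, normalized to Na/K-ATPase and checked against the retained control and an ER marker. Variants passing both tests should stay.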